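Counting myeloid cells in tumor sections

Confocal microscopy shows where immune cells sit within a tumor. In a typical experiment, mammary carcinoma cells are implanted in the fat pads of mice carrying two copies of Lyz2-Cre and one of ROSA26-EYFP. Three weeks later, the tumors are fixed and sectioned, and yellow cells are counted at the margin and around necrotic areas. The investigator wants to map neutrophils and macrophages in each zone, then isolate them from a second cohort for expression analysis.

A map of yellow cells may miss most of the neutrophils. Although Lyz2-Cre labels roughly 60–80% of neutrophils in healthy blood or spleen, labeling can be far lower within a tumor, even with homozygous Cre. Proceed as follows.

1. Provisionally expect EYFP in one fifth of tumor neutrophils and half of tumor monocytes, macrophages and CD11b+ dendritic cells. These values rest on one mammary model and one reporter, and results differ between laboratories, so they need checking.
2. Run a pilot for each genotype at the intended endpoint. Identify cells by antibody staining, such as Ly6G for neutrophils, with the EYFP channel hidden. Only then score the fraction that is yellow, setting the threshold on identically processed tissue from a Cre-negative tumor-bearing mouse. Use these fractions from then on.
3. Examine lung and blood from the same animals. Lung neutrophils should be better labeled than tumor neutrophils. Almost complete labeling of alveolar macrophages confirms that the driver and reporter work.
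4. For the isolation cohort, measure the fractions again on the sorter, whose sensitivity differs from the microscope's. Yield per mouse equals live target cells × labeled fraction × sort recovery. Divide the cells required per replicate by this yield and round up to obtain mice per replicate.
5. Sort positive and negative cells of each type and assay reporter recombination in their genomic DNA. Dark cells may never have recombined, or they may have recombined but fluoresce weakly. Assay any experimental floxed allele separately, because loci recombine at different rates.

Build the final map from the antibody stains, since the yellow minority may be unrepresentative. Likewise, sort by surface markers alone when the expression profile is meant to describe all tumor neutrophils.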